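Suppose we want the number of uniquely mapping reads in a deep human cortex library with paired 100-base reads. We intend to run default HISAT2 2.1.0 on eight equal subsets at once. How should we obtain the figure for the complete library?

The usual answer, S = U₁ + … + U₈, sums the subsets' unique counts, wrongly assuming that subdivision leaves each read's classification unchanged. Some multimappers become unique, so S exceeds the whole-library count W by 1–2%, and secondary alignments shrink by up to about a tenth.

Since aligned reads = unique reads + multimappers, transfers between those classes cancel, leaving alignment rate nearly constant. Nothing here makes S more accurate.

We must therefore measure S − W directly, with identical settings, repeating the whole run to estimate noise. If the excess is beyond noise and affects our conclusion, we align libraries whole.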